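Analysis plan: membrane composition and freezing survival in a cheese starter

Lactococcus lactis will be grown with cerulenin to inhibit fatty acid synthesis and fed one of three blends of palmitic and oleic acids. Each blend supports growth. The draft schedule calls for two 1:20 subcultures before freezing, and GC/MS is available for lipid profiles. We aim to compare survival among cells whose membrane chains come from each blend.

Native fatty acids can persist much longer than dilution predicts, because that prediction assumes synthesis stops immediately and completely. We will therefore profile fatty acid methyl esters by GC/MS at every subculture, freezing cells only once native chains that cannot come from the feed fall below our tolerance. Each subculture will have a cerulenin control without fatty acids, in which growth signals a failed block. We will provisionally schedule five to eight subcultures for clearance and adaptation. That range rests on limited Bacillus subtilis evidence, so our profiles will decide.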